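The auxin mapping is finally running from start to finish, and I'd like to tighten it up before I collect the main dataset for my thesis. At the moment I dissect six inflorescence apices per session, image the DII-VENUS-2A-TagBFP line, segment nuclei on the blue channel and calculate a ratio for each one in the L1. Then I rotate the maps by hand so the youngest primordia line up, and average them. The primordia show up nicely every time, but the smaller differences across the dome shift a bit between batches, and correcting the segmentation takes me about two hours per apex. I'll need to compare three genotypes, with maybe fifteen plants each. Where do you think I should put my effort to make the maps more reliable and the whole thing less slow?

I'd put most effort into segmentation, since 45 apices would cost you 90 hours of corrections. Your corrected stacks are ready-made training data for StarDist 3D or Cellpose. Hold two back for testing, restrict analysis to the L1, and discard doubtful nuclei by size, shape and blue intensity. Missing a tenth hardly matters if losses are evenly spread. If the automatic and corrected maps agree, stop correcting. If training disappoints, detect nuclear centers and measure small spheres around them.

For the shifting dome pattern, I'd check these in order:

- Alignment is likeliest. Mirror apices to the same spiral handedness, fit the center and rotation from several primordia, and scale by meristem radius. Group by youngest primordium size, because the pattern changes within a plastochron. Realigning existing data tests this for free.
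- Handling can change auxin. Fix the time of day, plant stage and delay after dissection, and check whether ratios follow imaging order.
- Blue light attenuates faster with depth. Mount apices upright, subtract background, and plot ratio against depth at matched radius.

If you'll compare center with periphery, also image a matched nondegradable line. With the RPS5a promoter, VENUS-2A-TagBFP dips centrally even without a degron, which can exaggerate stem-cell auxin signaling. Scale each control map to its peripheral median, average them, and divide your maps by that baseline. This assumes equal bias in both lines, so show the uncorrected maps too.

Then freeze the pipeline and image two plants per genotype per session, in random order, over eight sessions. Compare a few predefined regions using plants as replicates and session as a block. Trust fine features only if they appear in both halves of the dataset.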